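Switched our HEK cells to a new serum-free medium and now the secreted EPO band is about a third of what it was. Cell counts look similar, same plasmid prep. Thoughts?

My best bet is lower transfection efficiency or expression in the new medium, which can happen without any change in cell counts. I'd consider these in order:

1. The medium inhibits transfection. Some formulations contain anti-clumping agents or other polyanions that disrupt PEI and lipid complexes. Transfect in the old medium, then wash and switch the next morning.

2. The cells haven't adapted and make less per cell. Wean them over three or four passages, and check whether the medium needs glutamine added.

3. You're recovering less. With little carrier protein, EPO can stick to plastic and precipitates less efficiently. Use low-bind tubes and compare unconcentrated supernatants.

4. Glycosylation has changed, spreading the band or altering antibody binding. PNGase F should collapse it to around 20 kDa for a fairer comparison.

To separate these, transfect one batch in the old medium with a little GFP plasmid, then switch half the wells the next day. Also transfect some wells directly in the new medium. After 48 hours, check GFP and blot equal supernatant volumes alongside lysates. Fewer green cells implicates transfection, while similar GFP with less EPO points to production, secretion or recovery. Spiking equal EPO into both media tests recovery.

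If adaptation doesn't help, grow and transfect in the old medium and collect in Opti-MEM.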